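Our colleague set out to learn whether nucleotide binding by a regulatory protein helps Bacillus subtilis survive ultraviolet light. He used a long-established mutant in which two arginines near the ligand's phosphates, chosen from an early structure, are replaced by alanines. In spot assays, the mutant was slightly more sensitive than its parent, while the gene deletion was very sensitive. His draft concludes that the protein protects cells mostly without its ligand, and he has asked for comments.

The conclusion requires that the mutant no longer binds, and this has not been shown. Removing phosphate contacts may leave a pocket that still holds the base.

ppGpp Site 1 of E. coli RNA polymerase illustrates the risk. Its traditional allele, β′ R362A R417A K615A ωΔ2–5, spares most of the guanine pocket and causes mild damage sensitivity. Disrupting that pocket with β′ K615A I619A D622A Q623A, with ω intact, causes nearly ppGpp-null sensitivity.

He should take the best structure of his protein's working state and sort the contacts into base, sugar and phosphate groups. He should then remove base recognition and packing along with one backbone contact, and confirm that the protein remains folded. Next, he should titrate wild type and both mutants against labeled ligand, fitting fraction bound = Bmax × C/(Kd + C), where C is protein concentration. Survival should be retested across doses with a verified nonbinder.

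Outside Site 1, targeting base contacts is only a design hypothesis, so the binding assay must decide which allele to trust.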